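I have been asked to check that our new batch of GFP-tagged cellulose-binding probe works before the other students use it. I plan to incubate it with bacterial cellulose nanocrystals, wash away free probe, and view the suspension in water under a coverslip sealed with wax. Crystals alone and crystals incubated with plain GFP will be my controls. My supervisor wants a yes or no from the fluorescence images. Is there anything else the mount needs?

I would be wrong to reject a water mount just because these are GFP-labeled cellulose nanocrystals. The trouble I associate with them comes when someone maps them wet on a grid and then dries it for TEM. They move and tend to gather into clumps, and the map stops identifying individual crystals. Drying first dims them badly, so people who need both images can deposit them in 1% gelatin.

Does any of that touch my job? My coverslip is sealed, so the sample stays wet throughout. Fluorescence is my only readout, and I never have to locate a particular crystal in another microscope. Even a crystal that drifts a little will show me whether it carries the probe.

What matters here is a fair comparison. I should wash all three samples alike, use the same illumination and exposure, and look for bright particles with the probe that are absent from both controls. I will mount them in water without gelatin, seal the edges, and take the pictures.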